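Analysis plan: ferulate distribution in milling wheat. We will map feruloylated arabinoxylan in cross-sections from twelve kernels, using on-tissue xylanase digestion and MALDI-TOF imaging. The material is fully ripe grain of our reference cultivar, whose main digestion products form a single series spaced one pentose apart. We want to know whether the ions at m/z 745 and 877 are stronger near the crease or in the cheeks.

Digest every section with GH11 xylanase alone. Adding acetylxylan esterase matters in young wheat grain, where intense acetylated oligomers can form ladders 42 Da apart and the feruloylated peaks cannot then be distinguished. Our kernels are ripe and their product series has no such ladders, so there are no strong acetylated ions at 743 and 875 to contribute isotopes at our target masses. We will map 745 and 877 directly, assign them by mass to feruloylated oligomers, and compare crease with cheeks within each kernel.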